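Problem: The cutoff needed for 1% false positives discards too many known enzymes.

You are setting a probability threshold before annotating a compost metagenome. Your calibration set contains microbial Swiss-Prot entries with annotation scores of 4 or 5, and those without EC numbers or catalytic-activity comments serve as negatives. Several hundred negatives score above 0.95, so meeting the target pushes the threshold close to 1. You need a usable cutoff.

Possible cause: Some negatives are enzymes whose activity is recorded elsewhere in the entry. The measured rate is (1 − c)f + cs, where c is their share, s is the fraction of them flagged, and f is the true false-positive rate. If c were 5% and s were 40%, you would measure 2% with no real false positives. Test recall cannot supply s, because training on similar mislabels may suppress detection.

Fix: With scores hidden, review every negative's current name, family, reactions, EC numbers, Gene Ontology terms, qualifiers and cautions. Identify inhibitors, pseudoenzymes and noncatalytic subunits first. Then separate explicitly annotated enzymes, likely enzymes suggested by name or family, nonenzymes with a known noncatalytic role and no catalytic evidence, and uncertain cases.

Compare mean scores and flagged fractions across these groups. If the high scorers are mostly supported nonenzymes, suspect the model.

Set the cutoff at the 99th percentile of supported nonenzyme scores, then repeat with uncertain cases included. Report both cutoffs with their recall, since the supported group alone may be too easy.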